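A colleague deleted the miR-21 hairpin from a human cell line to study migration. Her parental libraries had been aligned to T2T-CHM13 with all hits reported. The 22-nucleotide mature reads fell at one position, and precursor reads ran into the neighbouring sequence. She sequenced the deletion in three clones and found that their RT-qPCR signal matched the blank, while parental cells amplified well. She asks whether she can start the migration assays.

She can. A deletion can mislead when the mature sequence also occurs at another transcribed site. This is mainly a worry for very short microRNAs annotated on older assemblies, which left out most ribosomal DNA. For example, miR-1275 and miR-4466 match the ribosomal repeats as well as chromosome 6. Evidence on whether such repeats supply mature RNA is mixed, so anyone with that kind of match should test it in their own deletion clones.

Here the reads were already aligned to a complete assembly, repeats included, with nothing discarded for mapping twice. There was one full-length match, and the precursor reads tie transcription to that site. This is unsurprising, since the expected number of chance matches, 2G/4^L for genome size G and length L, is only about 0.0004 for a human 22-mer.

The ordinary reading is right: she removed the gene and its product disappeared. There is no reason to build a special reference or collect nascent RNA data. She should compare migration in the three clones and the parental line as planned.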